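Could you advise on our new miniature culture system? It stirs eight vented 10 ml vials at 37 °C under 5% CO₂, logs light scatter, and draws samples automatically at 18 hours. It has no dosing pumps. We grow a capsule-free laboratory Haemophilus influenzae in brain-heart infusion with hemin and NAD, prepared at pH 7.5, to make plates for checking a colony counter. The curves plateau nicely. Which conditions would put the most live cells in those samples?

Use your vials to vary starting pH, going right up to 9.0. This organism tolerates that, and it produces acid that your instrument cannot correct. An alkaline start could give you roughly fourfold more living cells.

Titrate autoclaved, ornithine-free broth to 7.5, 8.5 and 9.0 with NaOH, refilter, supplement freshly and seed equally. Plate the 18-hour samples, since a steady scatter plateau can hide dying cells. The gain isn't established for every setup, so do three independent runs, then adopt whichever pH yields the highest viable count.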